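How can a sensible filter be wrong in the same way every time? Biologists adapting a catalogue of gene functions for plants may remove each "non-plant" heading with everything under it. Some headings were written with animals in mind but shelter real plant processes, which are always lost.

Geneticists checking a deletion in a single cell may insist that every sequence read from the affected chromosome copy shows it. Alignment errors make occasional reads look normal, so many true deletions fail. In both cases, one contrary sign overrules all the favourable evidence.

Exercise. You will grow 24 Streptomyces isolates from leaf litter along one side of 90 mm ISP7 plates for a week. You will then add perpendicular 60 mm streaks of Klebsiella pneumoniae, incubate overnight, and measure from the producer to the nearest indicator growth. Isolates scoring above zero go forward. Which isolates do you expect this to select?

Solution. A single observation has a veto here, and a veto removes every true case that happens to carry the disqualifying sign. Growth beside the producer acts like the forbidden heading or the normal-looking read: once it is seen, nothing else is considered.

Whether active isolates ever carry that sign is a matter of observation. In this system they can, although the evidence is limited and the mechanism unknown. Klebsiella may grow at the producer's edge and be inhibited farther along. Expect to select the conventional inhibitors and lose any of this other kind. A streak that was bare only between 15 and 35 mm would score zero despite 20 mm of complete inhibition.

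Thus a 0 mm gap does not show that an isolate is inactive. Spread a 0.5 McFarland suspension evenly with a swab, and prepare matching streaks on producer-free ISP7 of the same age, which must grow evenly. Compare all 60 mm, subtract start from end for each affected stretch, and total complete and partial inhibition separately. Carry isolates with distant zones forward too, and repeat them with fresh inoculum.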